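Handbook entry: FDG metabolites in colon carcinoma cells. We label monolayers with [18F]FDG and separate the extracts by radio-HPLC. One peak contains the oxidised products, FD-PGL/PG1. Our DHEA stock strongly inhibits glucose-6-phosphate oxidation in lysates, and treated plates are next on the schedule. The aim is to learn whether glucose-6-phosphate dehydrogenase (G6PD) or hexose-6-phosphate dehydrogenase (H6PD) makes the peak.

1. Knock down G6PD and H6PD separately, immunoblotting both at about 72 hours. Drugs cannot replace this step, because DHEA and G6PDi-1 can raise FD-PGL/PG1 and uptake even where G6PD knockdown lowers the metabolite.
2. Assay lysates with glucose-6-phosphate and FDG-6-phosphate separately, with and without drug (30 mM substrate, 0.6 mM NADP+, 340 nm). Inhibition with the natural substrate does not predict even the direction of the tracer's response.
3. Label knockdown, control and inhibitor-treated cells for an hour in 1 g/L glucose. Intact cells are essential, since lysates may show no baseline activity towards FDG-6-phosphate.
4. Extract in cold 3:1 methanol and buffered saline, then run strong anion-exchange radio-HPLC against enzymatically prepared standards. Pool lactone and acid, because the lactone hydrolyses spontaneously.
5. Divide the peak's area by the summed peak areas and multiply by uptake per cell, since uptake may change too.
6. Credit an enzyme only if its knockdown lowers the peak. Provisionally expect a large fall without G6PD and little change without H6PD. Evidence is thin and other labs' results are mixed, so check each line.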